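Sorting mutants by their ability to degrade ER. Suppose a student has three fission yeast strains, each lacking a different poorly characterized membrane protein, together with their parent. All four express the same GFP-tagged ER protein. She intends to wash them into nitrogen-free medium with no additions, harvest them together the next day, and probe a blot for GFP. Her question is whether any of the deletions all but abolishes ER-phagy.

Free GFP appears only when the reporter has both reached the vacuole and been digested there. For this reason, the band is an unsafe way to rank DTT against nitrogen starvation. In fission yeast, DTT can give the weaker band alongside more autophagosomes containing membrane, although support for this is limited to one comparison lacking matched strains and times.

The student's cells, however, all go into the same nitrogen-free medium. Whether DTT acts on digestion or on fusion is irrelevant to cultures that never meet it. She is looking for a severe defect among genotypes under a single treatment, which the cleavage assay detects well.

She should therefore measure the free and full-length bands in each lane and calculate:

Fraction cleaved = free GFP / (free GFP + full-length fusion).

The starved parent supplies the reference value. A deletion strain that retains the full-length protein but releases little or no GFP is severely defective. She runs the blot as planned and reports each strain with that pattern as deficient in starvation-induced ER-phagy.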